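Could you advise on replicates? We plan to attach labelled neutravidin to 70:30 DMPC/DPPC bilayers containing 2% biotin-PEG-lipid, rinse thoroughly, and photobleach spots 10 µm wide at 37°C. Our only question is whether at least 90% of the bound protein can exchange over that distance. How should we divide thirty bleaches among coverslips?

Free protein can mimic recovery, but your rinse takes care of that.

More interesting is that you are adding protein to a membrane only just above its melting range. A material so near a boundary can change state on assembly, and neutravidin does produce tiny domains, probably gel, in this mixture. Anchors travel around them, so anyone who reads full recovery as a single phase is misled.

That error requires a claim about phase, however, and you are asking only how much protein exchanges. Bleaching the finished surface measures that directly, with or without domains.

Go ahead with five independently prepared bilayers and six fresh spots on each. Follow each recovery until it levels off, and calculate (final − postbleach)/(prebleach − postbleach). Average within bilayers, then compare the confidence interval from those five means with 0.90.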